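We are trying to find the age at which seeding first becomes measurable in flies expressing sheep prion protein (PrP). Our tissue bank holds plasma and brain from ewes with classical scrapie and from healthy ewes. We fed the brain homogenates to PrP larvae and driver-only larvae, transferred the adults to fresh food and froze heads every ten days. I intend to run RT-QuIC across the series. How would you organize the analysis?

A rushed reading could mistake leftover food-borne seed in the youngest flies for new accumulation, so put the exposed driver-only heads beside the PrP heads at every age. With that comparison included, your intended assay is the right one.

I would have advised differently had you fed the banked plasma. Blood-derived inocula can speed climbing decline and shorten life in PrP flies without making their heads RT-QuIC positive, and must be judged by those phenotypes against matched controls. Your larvae received brain, which does produce measurable seeding.

Prepare independent pools with the same number of heads for each age and treatment. Run replicate wells at identical dilutions, spread the ages across plates, and include healthy-brain groups and a known positive on each plate. Use one preset threshold and reaction time throughout. Then plot the fraction of positive pools against fly age.

Report the first age at which exposed PrP flies seed reproducibly while the negative control groups do not. Seeding crossed your detection limit between that collection and the one before it.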